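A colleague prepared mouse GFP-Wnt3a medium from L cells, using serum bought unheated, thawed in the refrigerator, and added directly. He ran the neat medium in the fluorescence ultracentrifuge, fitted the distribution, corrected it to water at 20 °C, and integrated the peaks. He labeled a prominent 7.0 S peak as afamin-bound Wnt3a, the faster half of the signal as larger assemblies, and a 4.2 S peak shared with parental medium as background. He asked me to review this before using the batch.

The thing to rule out in such a preparation is serum inactivation at 56 °C. When serum has had that treatment, it supports less Wnt3a–afamin complex, so the 7 S peak weakens and large forms dominate. His serum arrived unheated and went from the refrigerator into the medium. That cause is absent, and there is no reason to request a heating comparison or an afamin rescue.

His ordinary reading stands. The prominent peak lies where the afamin complex belongs, and the parental medium accounts for the albumin-associated signal. Finding about half the fluorescence in faster species is normal with a fully functional carrier. It does not suggest a spoiled batch, as those species appear to keep their activity and can be dispersed by Wnt-binding proteins.

His handling was also sound. Running neat medium avoided disturbing the assemblies, and integrating gave the broad region its proper weight. I told him to report the area fractions as calculated, keep describing the faster species by sedimentation coefficient without assigning masses, and use the batch as planned.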